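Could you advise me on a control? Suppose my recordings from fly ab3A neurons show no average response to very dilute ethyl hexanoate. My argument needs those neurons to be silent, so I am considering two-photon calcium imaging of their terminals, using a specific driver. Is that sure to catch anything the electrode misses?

Each recording samples one noisy neuron, whereas dozens converge in the glomerulus. Reading your null as silence risks setting the threshold too high.

No, imaging is not guaranteed. It can catch responses that averaged recordings miss, probably through pooling, but the evidence is narrow and concerns ab4a neurons with E2-hexenal. Terminal calcium can also change independently of firing, so keep your spike curves.

Image ascending dilutions, average ΔF/F across both glomeruli, and require a signal that exceeds solvent and grows with dose. If neither method finds one, report "not detected" with confidence intervals.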